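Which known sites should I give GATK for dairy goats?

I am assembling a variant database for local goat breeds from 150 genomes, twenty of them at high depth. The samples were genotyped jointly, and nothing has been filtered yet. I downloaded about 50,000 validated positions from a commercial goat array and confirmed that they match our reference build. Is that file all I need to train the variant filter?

Hard-filter those positions on the annotations in your goat VCF before training anything. Extract the matching records, look at their distributions, and keep those with QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3. Note the number that pass.

The download tells you where goats vary, whereas the recalibrator needs examples of well-measured calls. If you include markers with poor mapping or lopsided strand support, it learns to favor errors that resemble them. Moreover, a 99.9% tranche can sacrifice only about fifty of your 50,000 sites. The cutoff must accommodate every bad marker beyond that, however many good training sites you add.

Label only the passing records training=true,truth=true,prior=13. Run VariantRecalibrator on your complete raw calls, followed by ApplyVQSR at 99.9.

The supporting evidence is indirect and comes from crops. To judge it in goats, also try the untouched list and hard filtering alone, and discard the three-way overlap. Prefer the method whose leftover SNPs best reproduce the breed clusters and linkage disequilibrium decay of carefully filtered calls from your twenty deep genomes.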